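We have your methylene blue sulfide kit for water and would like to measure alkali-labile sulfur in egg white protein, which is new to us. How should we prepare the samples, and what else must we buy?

Heat the protein in alkali with zinc to trap the released sulfide, then use the kit on the washed precipitate. You will need trisodium phosphate, zinc acetate, SDS, a certified sulfide standard and lysozyme as a control, plus screw-cap polypropylene tubes, a heating block and a centrifuge. Skip the ascorbic acid in some recipes, since the release needs no reductant and ascorbate can lower the yield in hot alkali.

Dilute blended egg white about twentyfold, or dissolve powder at 5 mg/mL. Measure the protein concentration, buying a Bradford kit if necessary. As a starting recipe, mix 0.2 mL of sample with 0.4 mL of 0.4 M trisodium phosphate, 0.2 mL of 0.5 M SDS to keep the protein dissolved, and 60 µL of 10% zinc acetate. Sodium hydroxide can replace the phosphate but tends to be less repeatable. Cap and heat at 95 °C, wearing goggles. Compare 30, 60, 120 and 240 minutes once, and adopt the shortest time near the plateau.

Cool, add 0.8 mL of water and spin at 10,000 g for five minutes. Wash the pellet three times with water, because leftover protein causes haze and SDS can interfere with the color. The pellet may be small, so mark its side of the tube.

Transfer all of it into the kit's normal sample volume of water, add the reagents as directed in a fume hood, and cap immediately, since acid releases hydrogen sulfide. Expect a few micrograms of sulfur per milligram of protein, or a few tenths of a mg/L in 10 mL. If you exceed the range, repeat with less protein.

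Run triplicates, and take blanks, standards and a sulfide-spiked sample through every step. Aim for 80 to 120% recovery and half the signal from half the protein. If recovery is poor only with protein present, wash again. If processed standards are also weak, use degassed water and check for lost pellets.

Multiply the blank-corrected mg/L by the test volume in mL to get micrograms of sulfur, then divide by milligrams of protein. Report the heating conditions too, because you recover only part of the cysteine and cystine sulfur and essentially none from methionine.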